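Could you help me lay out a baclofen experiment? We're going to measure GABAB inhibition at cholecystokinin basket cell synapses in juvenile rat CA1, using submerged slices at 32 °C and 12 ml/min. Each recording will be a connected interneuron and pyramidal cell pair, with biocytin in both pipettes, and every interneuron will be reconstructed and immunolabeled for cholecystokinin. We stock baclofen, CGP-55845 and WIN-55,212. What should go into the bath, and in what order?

Use baseline, baclofen and then CGP-55845. The timing of WIN becomes an issue when an unseen axon is stimulated and its cannabinoid sensitivity is your way of identifying it. In that case, WIN must either wash out before the test drug or come last. Your presynaptic cell will be identified by its anatomy and labeling, so WIN has no job here.

1. Patch a candidate interneuron and a nearby pyramidal cell. Hold the pyramidal cell at −65 mV with an internal containing 100 mM K-gluconate and 40 mM KCl, which gives inward IPSCs and preserves the postsynaptic GABAB current.

2. Evoke a presynaptic action potential every 10 seconds and confirm a short-latency IPSC. Record a stable 5-minute baseline, monitoring series resistance as usual.

3. Apply 10 µM baclofen for 5 minutes and measure during minutes 3–5. Make sure that each stimulus still fires the interneuron. An outward current of roughly 90 pA in the pyramidal cell confirms postsynaptic GABAB activation.

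4. Replace baclofen with 5 µM CGP-55845 for 5 minutes. Recovery of the IPSC distinguishes inhibition from rundown.

5. Withdraw the pipettes slowly so that the cells reseal, and fix the slice. Visualize the biocytin and process the tissue for cholecystokinin immunolabeling.

6. Include pairs whose interneuron is cholecystokinin-positive and has an axon concentrated in and around stratum pyramidale. Have someone score this without seeing the drug responses.

7. For each included pair, average the sweeps in each period, counting failures. Calculate percent inhibition as 100 × (1 − mean in baclofen / baseline mean), and report the recovery in CGP-55845 beside it.

Take a fresh slice for each pair, and go straight to baclofen as soon as the baseline is stable.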